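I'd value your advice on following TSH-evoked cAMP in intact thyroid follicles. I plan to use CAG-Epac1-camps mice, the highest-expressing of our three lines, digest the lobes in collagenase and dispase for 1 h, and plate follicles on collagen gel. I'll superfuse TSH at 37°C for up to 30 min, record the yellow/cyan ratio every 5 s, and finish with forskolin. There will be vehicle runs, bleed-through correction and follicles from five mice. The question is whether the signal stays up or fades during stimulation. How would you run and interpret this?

Because the sensor binds cAMP, high expression could buffer the response. To turn a transient into a 30-minute plateau, however, it would have to store and release cAMP for many minutes. Its affinity is micromolar, it releases cAMP within seconds, and phosphodiesterases continually clear the free pool. At roughly micromolar expression, a slightly slower rise or fall is plausible, but a false plateau is unlikely. The sensor also lacks Epac's catalytic domain, so the bright line is a reasonable choice.

Saturation matters more directly, since cAMP could fall while remaining above the sensor's range. The final forskolin addition checks this, particularly with IBMX included: a further response shows that there was room to detect a change.

The plan can proceed as designed. Let the follicles recover overnight without TSH, record a stable five-minute baseline, and include a submaximal dose. Correct for bleed-through and vehicle drift, then compare the late response with the peak for each mouse. Rising cAMP lowers the yellow/cyan ratio, so a ratio that stays low, short of the forskolin limit, means sustained cAMP, which is the likelier outcome. A return towards baseline with a preserved forskolin response indicates real fading.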